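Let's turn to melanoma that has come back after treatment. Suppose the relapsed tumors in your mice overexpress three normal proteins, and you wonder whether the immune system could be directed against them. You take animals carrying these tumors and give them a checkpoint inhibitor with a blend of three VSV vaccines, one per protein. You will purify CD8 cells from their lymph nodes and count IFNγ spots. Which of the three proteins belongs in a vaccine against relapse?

Your answer may depend above all on the day you collect those nodes. You have learned that T cells peak a week or so after a virus and then contract. But cells recognizing a self-protein carried by VSV can still be increasing between days 10 and 30. And remember that your blend supplies only a third of a dose of each vaccine. At that level, a perfectly real response can be undetectable on day 10 and evident on day 30.

Why so slow? Perhaps precursors are rare, perhaps antiviral cells compete at first, or perhaps the tumor keeps supplying antigen. None of these is proven.

So make your call about 30 days after the final dose. Take some mice at day 10 too, but never discard a protein on their evidence alone. Decide beforehand which mouse goes when, and use survival curves to begin treatment soon enough that controls make it. Count the deaths, because the survivors tend to make a group look better than it was.

Compare the proteins at the same dose per vector, and retry any failure by itself at full strength. On each date, you need mice given only the inhibitor, which can boost antitumor responses. You also need mice given inhibitor plus the same total dose of an irrelevant vector, which can dampen them.

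Now for the plate. Offer the CD8 cells melanoma, an unrelated tumor, your candidate peptides, and a viral peptide, so you can tell what they recognize. Repeat the early cell density at the late harvest, alongside a lower one. Take stimulated minus unstimulated spots, multiply by a million, and divide by the CD8 cells plated. Keep what exceeds that date's vector control. If it's close and climbing, look again later. Then test tumor control in its own right.

This pattern has a small evidence base, so your two cohorts are your check. Don't presume it for foreign antigens, other vectors, or tumor-free mice.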